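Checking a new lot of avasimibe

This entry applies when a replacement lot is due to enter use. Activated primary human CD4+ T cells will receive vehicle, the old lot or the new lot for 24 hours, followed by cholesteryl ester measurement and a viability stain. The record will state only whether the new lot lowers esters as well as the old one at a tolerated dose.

The usual check covers esters and survival, which cannot establish that a phenotype comes from SOAT inhibition, because avasimibe also suppresses glucosylceramide synthase in these cells. This record asks only about ester lowering, so synthase controls are unnecessary.

1. Split each donor's cells across all three treatments, so donor differences cannot mimic lot differences.
2. Match doses and solvent, so only the lot varies.
3. Measure viability and esters per cell, because cell loss also reduces total esters.
4. Accept the lot if esters fall comparably and viability holds.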